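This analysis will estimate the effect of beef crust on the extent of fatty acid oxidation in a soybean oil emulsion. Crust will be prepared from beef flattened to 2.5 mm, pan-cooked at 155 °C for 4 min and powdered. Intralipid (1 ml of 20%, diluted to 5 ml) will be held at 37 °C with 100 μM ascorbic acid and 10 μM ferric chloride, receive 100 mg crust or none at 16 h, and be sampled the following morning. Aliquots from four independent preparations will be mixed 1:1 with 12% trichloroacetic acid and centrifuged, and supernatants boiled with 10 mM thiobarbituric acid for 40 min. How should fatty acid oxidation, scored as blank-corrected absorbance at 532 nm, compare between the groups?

The timing is what I notice first. The emulsion spends 16 hours with iron and ascorbate before any crust arrives, so both groups should already contain substantial hydroperoxides and malondialdehyde. Maillard products in the crust could slow further oxidation by scavenging radicals or binding iron, but they cannot restore fatty acids already oxidised.

Could the crust remove the marker instead? I estimate that 100 mg contains roughly 50 mg of protein, giving around 5 mM lysine residues in 5 ml, alongside thiols and browning products. Malondialdehyde is likely to be in the tens to hundreds of micromolar. Even if only part of that protein is accessible, binding sites are in excess, with all night at 37 °C to react. Trichloroacetic acid then precipitates the protein, and centrifugation discards it before boiling. Acid may release some loosely bound aldehyde, but stable adducts leave with the pellet. The control has no comparable sink, and a blank cannot correct for the loss. I think this could explain a large part of any decrease.

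I also wonder about the crust adding haem iron and its own oxidised fat. Its iron could roughly match the 10 µM supplied, pushing the signal upwards. However, the emulsion has already had a long catalysed oxidation, so I expect trapping and antioxidant activity together to outweigh that.

I therefore expect lower absorbance at 532 nm with crust, but that could occur with just as much fatty acid oxidation, and this design cannot separate the two explanations. I would sample at 16 hours, since a later fall below that level, absent in controls, indicates removal of existing reactive material. I would also incubate a known amount of malondialdehyde overnight with and without crust and measure recovery through the same workup. To establish protection, I would add crust at time zero and measure oxygen uptake or loss of linoleic and linolenic acids.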